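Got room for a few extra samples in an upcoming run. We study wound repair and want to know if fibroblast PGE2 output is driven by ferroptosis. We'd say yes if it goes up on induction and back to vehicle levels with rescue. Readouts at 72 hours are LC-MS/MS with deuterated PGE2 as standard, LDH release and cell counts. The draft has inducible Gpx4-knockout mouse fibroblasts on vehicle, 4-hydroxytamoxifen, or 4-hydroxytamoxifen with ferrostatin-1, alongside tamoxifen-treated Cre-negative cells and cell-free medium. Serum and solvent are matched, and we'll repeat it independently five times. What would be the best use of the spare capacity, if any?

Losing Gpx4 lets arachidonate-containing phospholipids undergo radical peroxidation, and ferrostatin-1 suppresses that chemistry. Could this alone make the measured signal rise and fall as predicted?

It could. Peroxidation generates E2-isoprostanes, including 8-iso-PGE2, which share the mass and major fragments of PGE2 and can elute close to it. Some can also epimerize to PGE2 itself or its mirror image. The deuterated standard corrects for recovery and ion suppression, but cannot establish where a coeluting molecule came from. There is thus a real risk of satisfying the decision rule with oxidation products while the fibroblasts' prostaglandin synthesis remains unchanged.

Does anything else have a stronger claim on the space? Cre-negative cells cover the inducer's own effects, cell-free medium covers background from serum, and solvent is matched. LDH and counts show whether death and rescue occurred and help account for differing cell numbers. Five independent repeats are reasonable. Is vehicle the right baseline for the rescue, though? Rescued cells differ from it in both induction and ferrostatin-1, and no arm shows what the drug does by itself. Cyclooxygenase needs hydroperoxide to start turning over, so a compound that suppresses lipid peroxidation could reduce ordinary prostaglandin synthesis as well.

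If, for illustration, it halved output in any cell while induction doubled it, the rescue would land on vehicle levels. The rule would say yes, although induction was still doubling PGE2 with ferroptosis blocked. This may not happen here, but it would undermine the conclusion even with a perfectly identified peak, so it has first claim on the space. Isomer overlap can be checked with an 8-iso-PGE2 standard without using any cultures.

Add ferrostatin-1 alone on uninduced cells to each of the five repeats, matching dose, solvent and timing, and check that its PGE2 is quantifiable. Judge the rescue against that arm. An induction ratio that falls to about one with the drug supports dependence, whereas similar ratios with and without it leave the question unresolved.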